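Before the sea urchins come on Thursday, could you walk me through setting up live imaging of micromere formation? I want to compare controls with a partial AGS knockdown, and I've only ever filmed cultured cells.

Plan to film injected embryos in seawater on coated glass-bottom dishes, from eight cells through fourth cleavage. The big change from cultured cells is temperature, so turn off the heater and CO2.

1. Before Thursday, confirm the species. S. purpuratus needs about 15°C and makes micromeres at roughly five to six hours, whereas L. variegatus takes about three hours at 22°C. Test the dish temperature with the lamp on.

2. Coat dishes with 1% protamine sulfate for a minute, rinse and dry. Prepare filtered seawater, and recruit someone who microinjects, because that is the hardest step.

3. Spawn adults by injecting about 1 ml of 0.5 M KCl. Collect eggs into seawater and keep sperm undiluted on ice. Use batches in which over 90% raise fertilization envelopes.

4. Dejelly eggs briefly in pH 5 seawater, wash and row them onto the dish. Fertilize with freshly diluted sperm in 1 mM aminotriazole to keep the envelopes soft, inject promptly, then wash.

5. Assuming you are using a morpholino, try roughly 0.25, 0.5 and 1 mM in the needle, with fluorescent dextran. Include matched control morpholino and uninjected siblings. Choose a dose that leaves the first three cleavages normal.

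6. Use DIC at 20x or 40x, taking stacks at 3 to 5 µm spacing every minute. Cover the dish against evaporation and avoid compression, which reorients spindles. Mark plenty of positions, since only some embryos will present a useful side view.

7. Score micromere number and the size ratio of the vegetal daughters blind, aiming for 20 embryos per condition from each of three females. Compare by cleavage stage, so that delay is not mistaken for failure.

Make Thursday's first run an uninjected rehearsal, and stagger fertilizations by 45 minutes for extra chances. Keep a dish off the microscope too. If only filmed embryos fail, suspect heat or light, whereas failure confined to injected embryos, including controls, points to injection damage or volume.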